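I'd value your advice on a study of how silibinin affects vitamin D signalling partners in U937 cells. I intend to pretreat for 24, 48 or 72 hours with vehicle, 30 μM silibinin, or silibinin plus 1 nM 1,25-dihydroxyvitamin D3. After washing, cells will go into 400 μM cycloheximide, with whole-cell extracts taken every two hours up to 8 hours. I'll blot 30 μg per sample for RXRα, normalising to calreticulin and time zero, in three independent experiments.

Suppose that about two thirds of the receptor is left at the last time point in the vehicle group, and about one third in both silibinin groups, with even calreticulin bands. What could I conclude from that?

You could conclude that silibinin pretreatment makes RXRα less stable in U937 cells, and that adding 1 nM 1,25-dihydroxyvitamin D3 makes no evident further difference, provided the pattern holds across your three experiments.

With synthesis blocked, the fall in signal reflects loss of existing protein. Assuming first-order decay, two thirds remaining at 8 hours corresponds to a half-life of roughly 14 hours, and one third to roughly 5 hours. That is degradation between two and a half and three times faster. The vehicle figure is the rougher one because it extends beyond your chase. Normalising each group to its own time zero means that differences in starting abundance do not account for the result.

It is reasonable to wonder about cell death, since 400 μM cycloheximide, about 110 μg/mL, is at the upper end of usual chase doses and may cause some apoptosis by 8 hours. However, every group gets the same exposure, so that alone cannot create the gap. Cells that disintegrate also contribute little to a lane loaded with a fixed 30 μg of protein. For death to halve the signal relative to vehicle, something like half the material in the silibinin lanes would have to come from additional dying cells that had lost their RXRα yet kept their calreticulin. That would be conspicuous deterioration of the cultures, and nothing you describe, including the even calreticulin bands, points to it. Faster turnover is the sensible reading.

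For the write-up, fit the logarithm of the normalised signal against time using all five points, obtain a decay constant for each experiment, and compare those between treatments at each pretreatment duration. You can then report that silibinin shortens the half-life of RXRα under cycloheximide from roughly 14 hours to roughly 5, with or without the hormone.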